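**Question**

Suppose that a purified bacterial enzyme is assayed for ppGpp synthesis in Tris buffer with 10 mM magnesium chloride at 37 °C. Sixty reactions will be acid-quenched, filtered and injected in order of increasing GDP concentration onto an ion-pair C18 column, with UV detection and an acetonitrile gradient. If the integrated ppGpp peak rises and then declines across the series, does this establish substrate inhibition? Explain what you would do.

**Model answer**

The variable under study rises in step with the total amount of sample that the column has received. Wherever a sample ingredient lingers and interferes with the analyte, its cumulative effect can be mistaken for a dose response.

Each injection here carries magnesium, a divalent ion that binds phosphates. Accumulated divalent metals are the probable reason that bacterial extracts can split ppGpp after 30–50 injections, on columns lasting about 250. Whether these reactions do so is untested, but missing a flat component would lower the late, high-GDP values. Inhibition is therefore not established.

I would reinject an early reaction at the end, alongside a ppGpp standard. If both have deteriorated, I would confirm pH tolerance and flush with 20–30 mL of 50 mM EDTA, pH 8.0, between rinses of 5% acetonitrile, then reload the ion-pair reagent. Restored peaks would support the metal explanation. I would repeat the series in random order, washing every 20–25 injections. If known additions of ppGpp still could not be quantified, I would measure the product by anion exchange.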